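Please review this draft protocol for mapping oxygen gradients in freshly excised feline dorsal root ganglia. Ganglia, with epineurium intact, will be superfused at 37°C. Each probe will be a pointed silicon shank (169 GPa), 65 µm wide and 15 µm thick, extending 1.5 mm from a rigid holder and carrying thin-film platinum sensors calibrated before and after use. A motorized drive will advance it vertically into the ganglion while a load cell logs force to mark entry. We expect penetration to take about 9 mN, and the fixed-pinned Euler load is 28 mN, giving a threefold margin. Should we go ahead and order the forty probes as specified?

The shank bends about its thin axis, with a second moment of area of 65 × 15³/12, or about 18,300 µm⁴. With a modulus of 169 GPa and a length of 1.5 mm, the fixed-pinned Euler load is indeed about 28 mN. Direct compression at 9 mN is only about 9 MPa, so crushing is no concern, and calibration before and after use covers sensor drift.

The margin depends, however, on the end conditions. The rigid holder justifies a fixed base. A pinned tip must be unable to move sideways, which is reasonable once a point has lodged in broad, well-supported tissue such as cortex. Here the load peaks before puncture, against a tough, wet, convex sheath on a small excised organ. The tip may skate, or the ganglion may roll or shear with the tip lodged in it. No stated feature prevents either motion.

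For a tip free to move sideways, the effective length factor rises from 0.7 to 2 and the critical load falls about eightfold, to 3.4 mN. That is well below the expected 9 mN. The point and the dimple it makes will provide some restraint, so the actual limit lies between 3.4 and 28 mN, but the draft does not establish that it exceeds the penetration force. The load cell offers little protection, since slipping or fracture can produce a force drop resembling entry.

Shortening the free length to 0.5 mm would raise the free-tip load to about 30 mN but sacrifice mapping depth. Thickening to 30 µm gives about 27 mN at full length, although it will displace more tissue and may increase penetration force.

Buckling before entry is too credible a risk to order forty probes as specified. Obtain a few 30 µm probes first, and confirm entry under side-view observation in intact ganglia mounted as for the experiment before ordering the rest.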